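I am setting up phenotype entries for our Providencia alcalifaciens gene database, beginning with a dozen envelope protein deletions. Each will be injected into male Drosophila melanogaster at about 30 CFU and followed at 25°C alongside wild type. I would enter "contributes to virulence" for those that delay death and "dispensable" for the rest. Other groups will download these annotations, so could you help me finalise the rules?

A mutant's survival phenotype can depend on the dose injected. Under your conditions, at least one mutant of one P. alcalifaciens strain is indistinguishable from wild type near 30 CFU but kills later and less frequently than wild type near 10. Your rule would call its gene dispensable, even while correctly flagging other mutants.

Retest every apparent negative at about 10 CFU, where you want roughly 5% of wild-type-infected flies alive around day four. Inject mutant and parent on the same day, plating both to check that viable counts agree. Allow more than 50 flies per group, add buffer controls, check every 2–6 hours for about four days, and use a log-rank test.

Store the dose with every entry. If wild type still kills everything, leave the entry pending and reduce the dose. If a difference survives a repeat at matched counts, enter "attenuated at low dose" for the strain, extending it to the gene after complementation. For overlapping curves, replace "dispensable" with "no difference detected" and the range tested.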